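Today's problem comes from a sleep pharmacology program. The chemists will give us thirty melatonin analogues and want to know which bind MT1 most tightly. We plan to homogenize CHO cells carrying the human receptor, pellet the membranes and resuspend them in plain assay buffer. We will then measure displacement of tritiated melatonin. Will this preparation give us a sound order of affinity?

It will. Ask yourselves where the receptor is during the measurement. MT1 does lose binding when it is pulled out of Pichia membranes with Fos-choline-14 alone, and someone who wants active, purified monomers includes 0.1% CHAPS. But homogenizing and pelleting leave our receptor embedded in its lipid bilayer. We never solubilize it, so we have no reason to introduce either detergent.

We therefore do ordinary competition binding. First we determine the Kd of tritiated melatonin on these membranes. Next we hold the tracer near that concentration and add a dilution series of each analogue, keeping the membrane amount low enough that the tracer is not appreciably depleted. Wells with excess unlabeled melatonin give us the nonspecific signal. Once binding reaches equilibrium, we filter, wash quickly in cold buffer and count.

Each displacement curve gives an IC50, which we divide by one plus the ratio of free tracer concentration to Kd to obtain Ki. We run all thirty analogues in detergent-free buffer and send the chemists the list in order of Ki.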